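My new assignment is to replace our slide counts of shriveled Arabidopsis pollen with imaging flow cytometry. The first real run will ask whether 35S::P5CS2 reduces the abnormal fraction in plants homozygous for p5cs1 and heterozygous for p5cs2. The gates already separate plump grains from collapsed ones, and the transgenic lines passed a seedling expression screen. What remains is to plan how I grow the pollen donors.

Counting more grains will not help if the transgene falls silent at flowering, as 35S-driven P5CS can despite strong seedling expression. Culling such lines might eliminate every donor. I will therefore apply 100 mM NaCl twice weekly from flowering onset through the final collection, which can recover floral proline. All genotypes, including wild type, need salted and unsalted sets. Only one group's work supports this, so I will check at least three inflorescence samples per set: salted transgenics should sit well above salted mutants, near unstressed wild type. If salted wild-type pollen looks abnormal, I will lower the dose.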